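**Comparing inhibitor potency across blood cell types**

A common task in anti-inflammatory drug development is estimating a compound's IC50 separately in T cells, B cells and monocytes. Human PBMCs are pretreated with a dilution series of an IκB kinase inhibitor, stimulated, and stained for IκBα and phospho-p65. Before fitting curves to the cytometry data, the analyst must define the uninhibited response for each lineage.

For lymphocytes, use 50 nM PMA for 30 minutes. Essentially all T and B cells respond, because this early pathway, unlike full cytokine production, needs no ionomycin. Assuming otherwise and gating on supposed responders discards responsive cells and biases potency.

Use whole-lineage medians, calculating fractional response as (inhibitor-treated − unstimulated) / (uninhibited − unstimulated). Monocytes lack a robust PMA response here, leaving an unreliable denominator, so stimulate their series with 100 ng/mL ultrapure LPS. These patterns have limited donor support, so verify each response window before titrating.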